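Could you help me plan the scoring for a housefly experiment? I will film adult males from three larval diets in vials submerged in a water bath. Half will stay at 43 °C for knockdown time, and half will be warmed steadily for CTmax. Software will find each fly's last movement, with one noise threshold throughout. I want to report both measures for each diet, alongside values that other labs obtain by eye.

Score some videos yourself from every diet in both assays, and calculate automated minus manual values separately for each assay. In this setup, the software puts knockdown up to about half an hour early under constant heat, yet gives a higher CTmax on ramps. The causes aren't established, but a correction borrowed from your 43 °C runs would push CTmax further upward.

Where the scores agree, use the software's. Where the gap is consistent, report it and compare diets only within that assay. Where it depends on diet, score by eye.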